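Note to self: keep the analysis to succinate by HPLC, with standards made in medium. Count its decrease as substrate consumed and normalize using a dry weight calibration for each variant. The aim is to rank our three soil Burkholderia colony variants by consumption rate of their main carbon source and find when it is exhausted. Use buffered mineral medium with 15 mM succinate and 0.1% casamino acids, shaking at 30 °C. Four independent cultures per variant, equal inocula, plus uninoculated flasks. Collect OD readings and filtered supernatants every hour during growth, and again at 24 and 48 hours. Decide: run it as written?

Succinate is not the only carbon in these flasks. At 15 mM it supplies 60 mM carbon, while 0.1% casamino acids supply perhaps half as much, and the variants may draw on those amino acids differently. Does that undermine the measurement? It would if you were calculating yield on succinate or total carbon uptake. But you want to know how fast the main substrate disappears in this medium, and HPLC measures that directly. A variant that favors amino acids and takes succinate slowly has earned its lower rank.

Is a unit of OD the same amount of biomass in each variant? Quite possibly it is not, since colony variants can differ in cell size, clumping and surface polysaccharide. A shared conversion could distort the ranking, but each variant has its own dry weight calibration, so the rates will be on a common mass basis.

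Could a change in the peak mean something other than consumption? Succinate is soluble, nonvolatile and stable at 30 °C, and the uninoculated flasks will reveal evaporation or other abiotic drift. Standards made in medium account for the starting matrix. Some succinate carbon may be excreted as other products or stored as polymer, but it has still been consumed, so tracing its fate would answer a different question. Its use does push pH upward, which the buffer is there to limit.

Nor need one hour of the culture stand for another. Equal inocula can have different lags, but hourly paired readings of OD and succinate let you compare rates during each variant's active growth, with four independent cultures to show the scatter. Because succinate is the main carbon supply, its exhaustion should come at or before the end of growth, within the period sampled hourly. The 24 and 48 hour samples will show whether any variant stopped growing with some left and used it later.

The differences among variants that could mislead you are already covered by the design. Run it as written.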